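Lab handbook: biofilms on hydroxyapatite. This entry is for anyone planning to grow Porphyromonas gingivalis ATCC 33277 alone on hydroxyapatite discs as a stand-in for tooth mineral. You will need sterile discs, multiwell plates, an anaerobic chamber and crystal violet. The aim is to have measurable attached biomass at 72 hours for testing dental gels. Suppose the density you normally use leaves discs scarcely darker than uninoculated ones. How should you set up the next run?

1. Put off any increase in the inoculum. On Thermanox coverslips in static culture, this strain growing alone can form less biofilm, or none, from heavier seeding. An A600 of 0.01 gives a plainly stainable biofilm there in three days despite daily partial medium changes. A pale disc is therefore not proof of too few cells.

2. Wash one 48-hour culture once in phosphate-buffered saline (PBS) and use it for every disc. This keeps differences between cultures from being mistaken for an effect of density.

3. Seed replicate discs at a final A600 of 0.01 and at your normal density, in pre-reduced brain heart infusion with hemin and menadione. This pairing is the essential step, since testing only higher densities would not reveal whether fewer cells do better.

4. Carry a medium-only disc through the whole procedure, because the disc itself can hold dye.

5. Incubate anaerobically for 72 hours, changing about three-quarters of the medium daily, then rinse once gently in PBS. Treat all discs alike so that handling losses do not favor either group.

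6. Stain with crystal violet, subtract the medium-only value and compare the groups. This measures the biomass that would be present when you apply a gel.

7. If your normal density gives clearly less stain, the effect applies to your discs. Try 0.01 before any other remedy.

Will seeding lightly be certain to rescue the assay? It will not. That density can be relied on to give a biofilm on Thermanox under the conditions above, but the effect has not been established on hydroxyapatite, where it is simply worth a trial. Why heavy seeding would fail is also unknown. Selecting by what remains attached at your endpoint is sound whatever the explanation, so run both densities and let the corrected staining decide which goes into the gel tests.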